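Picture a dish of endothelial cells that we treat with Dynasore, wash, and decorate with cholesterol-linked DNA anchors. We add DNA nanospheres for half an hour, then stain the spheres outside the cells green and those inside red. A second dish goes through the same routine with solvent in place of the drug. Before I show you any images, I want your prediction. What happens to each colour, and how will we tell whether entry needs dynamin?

Predict that both colours dim. You might expect stranded spheres to brighten the green, but pretreatment can reduce attachment too, even through synthetic anchors. Some red may therefore vanish simply because fewer spheres bound.

Subtract background and divide each colour by its solvent control. If red falls much further than green, entry is probably impaired. If they fall together, lost binding could explain it. Uptake isn't proportional to binding, so before crediting dynamin, compare with solvent-treated cells dosed to give equal green. The evidence comes from one system, so always measure both.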